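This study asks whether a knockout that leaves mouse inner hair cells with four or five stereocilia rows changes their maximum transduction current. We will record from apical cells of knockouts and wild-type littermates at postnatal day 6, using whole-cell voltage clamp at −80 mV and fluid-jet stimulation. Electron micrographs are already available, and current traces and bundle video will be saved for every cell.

**Rationale.** Extra-row bundles may split under increasing drive before all channels are recruited. Comparing sinusoidal responses alone could therefore conceal a larger knockout current.

**Acquisition.** Amplitude will be fixed where current levels off, below drives that damage pilot bundles. Each sweep will contain two identical bursts with an excitatory step between them, initially five cycles at 50 Hz and 100 ms. The step will rise from a quarter of peak drive until the second response stabilizes. Pilots will determine whether it stays on during the second burst, and both genotypes will share that timing.

**Outcomes.** We will compare each cell's largest reproducible current, both mean peak-to-peak responses, and R = I2/I1 between genotypes. Ratios above one will suggest current missed by the first burst, ratios near one with flattened peaks will support saturation, and lower ratios will flag adaptation, rundown or damage.

**Controls.** Because the approach has little validation, step-free pairs will test for repetition effects. Held offsets must allow channel closure. Video and a final small stimulus will identify post-damage sweeps for exclusion. Unsaturated currents will be labeled lower bounds.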